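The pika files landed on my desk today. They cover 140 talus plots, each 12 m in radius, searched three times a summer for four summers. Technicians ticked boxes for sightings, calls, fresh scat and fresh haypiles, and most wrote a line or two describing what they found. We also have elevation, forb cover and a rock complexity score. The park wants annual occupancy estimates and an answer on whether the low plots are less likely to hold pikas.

I should give each sign its own true and false detection probabilities, and grade the individual observations so that both can be estimated. Old scat and hay can look fresh, and a call from neighbouring talus is easily placed inside a plot this small. A pooled "pika detected" column would accept all those errors, tending to inflate occupancy and turnover and to flatten the elevation effect. Merely separating the signs would change little, since every record would still be believed.

1. I will keep a binary record for each sign, plot and survey, scoring old sign and calls not clearly inside as zero.

2. I will fix grading rules before reading the comments. Confident sightings, fresh mucus-bound scat (stuck, stacked, perched or clustered), and fresh scat with a fresh haypile in the same survey are unambiguous. Other fresh scat, lone haypiles and calls are ambiguous. Scat therefore supplies both grades, and dropping it would waste what is probably my commonest evidence.

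3. Each plot and summer gets z ~ Bernoulli(ψ), with logit(ψ) depending on elevation and year. For sign s, y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where p is true detection and f is false detection. Unambiguous detections have f = 0, forcing z = 1. Those plots let the model tell the rates apart.

4. Each sign gets lean logistic regressions for p and f, perhaps with rock complexity for calls and forb cover for haypiles.

5. I will fit by MCMC, run posterior predictive checks by sign, and report overall rates as 1−∏(1−p_s) and 1−∏(1−f_s).

6. I will compare refits with f = 0, with pooled signs, and without the scat-plus-haypile rule, which rests on expert judgment.

I am assuming that signs are independent given occupancy and that confirmations are never wrong. If confirmations are scarce, I will simplify and vary the priors. Without known occupancy, these comparisons show sensitivity and cannot prove accuracy.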